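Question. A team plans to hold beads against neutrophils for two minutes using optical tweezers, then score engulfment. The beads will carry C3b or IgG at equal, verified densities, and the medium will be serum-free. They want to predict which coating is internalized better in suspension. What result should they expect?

Model answer. Unequal coating is the first worry, but the densities are verified to match.

More important is that contact is enforced. An undemanding test can return a full response from a fraction of normal activity, much as trypanosomes grow normally after losing most of their mitochondrial ATPase.

Engulfment could be as insensitive as that growth. With micropipettes, C3b and IgG can appear identical, possibly because of prolonged contact, although bound C3b beads are internalized less efficiently in suspension. Tweezers may likewise give a misleading tie, though this needs checking.

The team should keep manipulation for mechanics and take the ranking from shaken samples. They should incubate ten fluorescent beads per cell at 37°C for 10–25 minutes, below the uptake plateau, then chill and quench external beads in half of each sample. The fraction of mean cell fluorescence surviving should be higher for IgG.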